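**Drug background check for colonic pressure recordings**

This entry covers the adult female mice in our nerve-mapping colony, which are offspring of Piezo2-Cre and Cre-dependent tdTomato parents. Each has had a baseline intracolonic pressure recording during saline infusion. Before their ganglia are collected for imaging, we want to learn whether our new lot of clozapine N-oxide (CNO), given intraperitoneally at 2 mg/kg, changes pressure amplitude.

Use the standard dosing procedure. CNO endangers females that express hM3Dq throughout the Piezo2 lineage, causing dyspnea or death, and experiments in that setting must be redesigned to limit the receptor to colonic afferents. In this colony, Cre switches on only a fluorescent protein. With no hM3Dq to activate, neither a reduced dose nor targeted delivery is needed.

1. Match each ear tag to its genotype record and weigh the mouse. This confirms the animal's identity and determines its injection volume.
2. Prepare fresh CNO at 0.2 mg/mL and a matching vehicle. Check that the drug has dissolved completely, since precipitate makes dosing unreliable.
3. Randomly assign half the mice to receive CNO first and half to receive vehicle first. Code the syringes so that treatment order and operator expectations do not bias the comparison.
4. Calibrate the transducer, clear bubbles from the line, and record a fresh baseline. Trapped air damps pressure waves, and baselines can vary between days.
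5. Inject 10 mL/kg intraperitoneally. A 20 g mouse receives 0.2 mL, which delivers the intended 2 mg/kg.
6. Observe activity and breathing as after any injection. Note any sedation, because some CNO is converted to clozapine, which acts on native receptors.
7. Record again at a fixed time within one to two hours. Keep catheter depth and infusion rate unchanged, since both can affect amplitude.
8. Give the other treatment several days later and repeat the recordings. The interval allows washout, and each mouse serves as its own control.
9. Subtract each animal's change after vehicle from its change after CNO. Report the mean difference with a confidence interval, which shows how large an effect remains plausible.
10. File the result under the lot number and release the mice for imaging. A narrow interval around zero supports using this lot at this dose without an appreciable background effect on pressure.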